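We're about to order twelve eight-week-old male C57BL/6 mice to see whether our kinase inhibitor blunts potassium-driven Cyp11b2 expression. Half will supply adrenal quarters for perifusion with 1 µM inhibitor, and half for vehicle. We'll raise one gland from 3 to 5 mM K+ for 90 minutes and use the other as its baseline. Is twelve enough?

Make that twelve females. Your potassium step should approximately double Cyp11b2 in their tissue, whereas male fragments will probably leave your inhibitor no increase to block, however many you order. Put them on chow below 0.02% potassium overnight, which is usual practice but not a proven requirement. Run vehicle animals first, look for a one-cycle drop in normalized Ct relative to the paired gland, and use their scatter to finalize numbers. Support for the sex difference is modest, so if males matter to you, first test their response beside females.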